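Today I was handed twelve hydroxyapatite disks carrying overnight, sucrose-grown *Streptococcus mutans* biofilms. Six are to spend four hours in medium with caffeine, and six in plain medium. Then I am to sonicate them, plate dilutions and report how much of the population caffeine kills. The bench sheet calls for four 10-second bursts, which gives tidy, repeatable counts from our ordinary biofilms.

Those four bursts were chosen on unstressed biofilms. Four hours of caffeine can toughen an established biofilm, apparently by inducing GbpC, a lectin that fastens cells to matrix glucans. Each surviving clump would give one colony, and I would probably mistake the shortfall for killing.

I'll first run spare disks from both groups through 4, 8, 12 and 16 bursts and look for clumps under the microscope. Every disk then gets the shortest routine that breaks up the toughest group, once I've checked that it doesn't reduce control viability.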